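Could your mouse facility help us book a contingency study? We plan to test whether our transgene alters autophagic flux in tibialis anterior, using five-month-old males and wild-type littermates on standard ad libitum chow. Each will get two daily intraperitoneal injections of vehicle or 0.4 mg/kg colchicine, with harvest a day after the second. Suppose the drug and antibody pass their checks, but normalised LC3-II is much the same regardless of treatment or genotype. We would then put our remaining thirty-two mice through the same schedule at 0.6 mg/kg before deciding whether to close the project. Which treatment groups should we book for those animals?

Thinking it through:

The informative part of that result would be the wild types. If colchicine does not raise their LC3-II above vehicle, the assay has not detected flux, so the similarity between genotypes cannot justify closing the project. Your checks make bad drug or antibody unlikely, and littermates of one age and sex remove the obvious background differences.

Could the dose be too low? Possibly, but 0.4 mg/kg daily for two days is a conventional muscle schedule. Raising it also increases the risk of gut toxicity and reduced eating. Treated mice could then be partly fasted while vehicle mice remain fed, so a rise in LC3-II would mix induction with blockade.

That brings me to the baseline. Freely fed mice have insulin and amino acid signals that restrain muscle autophagy, and the time since their last meal varies. A blocker can only accumulate what is being delivered for degradation, so low, variable basal flux could give a flat blot even with effective colchicine. Repeating the same four groups at 0.6 mg/kg could use every remaining animal and leave the same ambiguity. I think low basal flux is somewhat more likely than underdosing, though the first result cannot separate them. You need a condition in which flux should clearly rise.

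Assuming sixteen mice per genotype, I would book eight groups of four, crossing wild type or transgenic, vehicle or colchicine, and fed or fasted for the final 24 hours, subject to welfare approval. Keep 0.4 mg/kg and harvest everyone at the same time of day. Four per group will reveal only large genotype effects, but it preserves your basal question while adding a positive control. Interpret the transgene only if colchicine raises LC3-II in fasted wild types, because otherwise the hypothesis remains untested.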